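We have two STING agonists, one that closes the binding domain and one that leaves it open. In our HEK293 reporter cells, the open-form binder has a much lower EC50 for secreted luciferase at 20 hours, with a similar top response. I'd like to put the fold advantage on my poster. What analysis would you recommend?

Find out first whether that advantage survives changing the clock. A slower activator can keep looking more potent as luciferase collects, potentially multiplying the separation many times within a day.

Read broad titrations of both at 8, 20 and 24 hours, calculating EC50(closed)/EC50(open) each time. Then give each its 20-hour EC80 and compare phospho-STING over the opening hours. If the fold advantage changes reproducibly, show it as a time course. Don't attribute any lag to the open conformation, because that link is unproven and low concentration alone could explain it.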